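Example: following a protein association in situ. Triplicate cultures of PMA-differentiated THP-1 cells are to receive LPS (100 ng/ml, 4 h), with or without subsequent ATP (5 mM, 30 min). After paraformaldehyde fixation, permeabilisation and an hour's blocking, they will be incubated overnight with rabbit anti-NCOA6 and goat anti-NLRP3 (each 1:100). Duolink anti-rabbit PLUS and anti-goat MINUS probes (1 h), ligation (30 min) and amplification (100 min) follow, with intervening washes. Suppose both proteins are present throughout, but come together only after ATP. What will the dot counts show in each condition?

Proximity ligation requires two different probes to meet. Each secondary antibody carries an oligonucleotide, and only when a PLUS and a MINUS strand lie close together can they template the ligation of a DNA circle. Rolling-circle amplification then turns that circle into a bright dot. In practice, the two target proteins must be within roughly 40 nm.

Could the probes make dots by sticking to the cells, or by both binding one primary antibody? A stray probe alone produces nothing, and two stray probes seldom land close enough after blocking and washing. The primaries come from rabbit and goat, and the probes are species-selective, so double binding to one antibody should be rare. Both conditions also receive identical reagents and contain both proteins, so these events would add a small, similar background to each. They give no reason for a rise after ATP.

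Cells given LPS alone will therefore show few dots, reflecting background and occasional chance proximity. Cells given LPS followed by ATP will show clearly more dots per cell, mainly in the cytoplasm, where NLRP3 assembles. Counts will vary between cells because they do not all activate together, so the comparison should use the mean per cell from each of the three cultures. The size of the increase depends on antibody and detection efficiency, but its direction should be consistent, reporting that ATP brings NCOA6 and NLRP3 into close proximity.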